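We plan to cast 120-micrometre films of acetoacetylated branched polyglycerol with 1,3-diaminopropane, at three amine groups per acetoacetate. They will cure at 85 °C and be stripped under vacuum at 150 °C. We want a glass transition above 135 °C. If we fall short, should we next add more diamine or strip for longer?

Both options push harder on a reaction that already has more reactant than it needs. Useful output often peaks at moderate drive, because competing processes gain beyond it. Thick polymer coatings on implants, for instance, can provoke more scarring than very thin ones, probably because prolonged growth roughens them.

Your surplus leaves many diamines attached at one end, so a low Tg could reflect overfeeding, and adding more would lower it further.

With 1,3-diaminopropane, the loose end probably closes onto its own enamine, forming a six-membered aminal that links nothing and survives stripping. Go down to 1.0–1.2 amines per acetoacetate, then sample closely up to 2.5 to locate your maximum. Judge crosslinking by swelling or rubbery modulus, because nitrogen content can look stoichiometric even where Tg has fallen.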